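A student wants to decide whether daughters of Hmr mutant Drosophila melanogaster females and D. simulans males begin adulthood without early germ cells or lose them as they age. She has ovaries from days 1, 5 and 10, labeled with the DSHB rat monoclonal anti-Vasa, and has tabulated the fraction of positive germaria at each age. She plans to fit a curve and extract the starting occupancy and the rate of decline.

A positive score requires both germ cells and recognizable Vasa. Hence observed occupancy = true occupancy × (1 − m), where m is the miss rate.

This monoclonal recognizes melanogaster Vasa, but not the simulans Vasa that alone has been detectable in these hybrids through stage 3. Thus m may approach 1, erasing both the starting value and any decline.

She should fit fresh counts made with an antibody verified on both species' germaria. Because evidence across ages is lacking, she should co-stain at each age and estimate m = 1 − (double-positive germaria ÷ germaria positive with the verified antibody).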